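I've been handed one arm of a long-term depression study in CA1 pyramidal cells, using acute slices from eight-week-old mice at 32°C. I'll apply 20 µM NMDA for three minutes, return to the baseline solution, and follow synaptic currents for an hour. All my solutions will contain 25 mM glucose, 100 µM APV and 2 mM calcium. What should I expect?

A pulse ended by simple washing catches my attention, because a drug that lingers can maintain a response that feeds back on itself. In slices like these, some neurons never recover from this dose, probably because depolarization removes magnesium block and leftover NMDA sustains the current. The remedy is normally an immediate antagonist chase.

That loop needs receptors that NMDA can activate, however. With APV in every solution, mine are antagonized before the pulse, during it and all through washout, so the depolarization cannot get started.

This arm is the specificity control. I expect a steady resting potential and no depression beyond the slight decline of time-matched recordings. I'll give the three-minute pulse, switch straight back to the baseline solution, and record for the hour as written.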